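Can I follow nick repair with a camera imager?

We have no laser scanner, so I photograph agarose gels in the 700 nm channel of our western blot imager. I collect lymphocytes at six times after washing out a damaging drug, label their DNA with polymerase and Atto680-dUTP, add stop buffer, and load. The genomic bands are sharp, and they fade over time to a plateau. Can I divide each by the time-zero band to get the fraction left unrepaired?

Best answer: Put each stopped reaction over a P30 gel-filtration spin column before it reaches the gel. Some Atto680-dUTP batches contain fluorescent contaminants that end up at the same position as genomic DNA. A camera records them just as a scanner would. They add a floor to your curve, which can make completed repair look incomplete, and dividing by time zero will not cancel it.

Evidence on how much they contribute is thin, so check your own tube. Make one reaction without DNA and another without polymerase, keeping the usual dye concentration, and image each before and after the column. A genomic-position band without DNA exposes the contaminants, while the other control also catches material sticking to DNA. Both should practically vanish after purification. You can drop the column only if the unpurified controls are negligible against your faintest sample.

Otherwise, redo the series with an undamaged sample as the baseline. Subtract the no-polymerase signal and normalize to the DNA recovered. The unrepaired fraction is then (value − baseline)/(time-zero value − baseline).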